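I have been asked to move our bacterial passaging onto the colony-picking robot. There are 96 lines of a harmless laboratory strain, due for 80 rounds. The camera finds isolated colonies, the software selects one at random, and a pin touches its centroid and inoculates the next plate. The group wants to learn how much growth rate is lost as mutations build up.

The centroid setting bothers me. That pin will land in the starved middle 80 times running, more faithfully than any hand. I would expect slower, tougher lines, and we would blame all the lost growth on chance mutations. Offsetting the pin to the rim would just favor fast growers instead.

What I need is a mixing stage. I'll keep the random choice and fix the colony age, but have the whole colony lifted, out to its border, into 1 mL of sterile phosphate-buffered saline. If the pin cannot manage that, I'll use a loop. After I vortex away the clumps, the robot can immediately plate a dilution that I've checked gives separate colonies.

I also need occasional viable counts, because log₂ of the cells per colony gives the approximate generations per round, and I should report loss per generation. Competition during colony growth will remain even with mixing.

I don't know how large the pin's bias would be. Keeping some extra lines on the default setting and comparing growth and heat survival would tell me.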